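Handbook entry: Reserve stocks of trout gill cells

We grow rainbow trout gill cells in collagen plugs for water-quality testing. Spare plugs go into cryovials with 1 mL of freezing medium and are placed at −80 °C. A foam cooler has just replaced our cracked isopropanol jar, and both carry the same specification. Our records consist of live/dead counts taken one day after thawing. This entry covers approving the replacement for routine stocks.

A next-day live count includes injured cells that will never divide or will die later in the week. It therefore cannot approve a cooler, and neither can the specification, because similarly rated products can differ roughly threefold in cooling time.

1. Seal a logging probe rated for −80 °C into a vial holding 1 mL of medium, and fill the other slots normally. The load affects cooling.
2. Record every minute through about four complete freezes, so that you can judge repeatability.
3. Time the fall from −10 to −40 °C, since the curve flattens near freezer temperature. Aim for about half an hour. If it is far shorter, add insulation or thermal mass and repeat.
4. Freeze a few plugs, then compare them with unfrozen batchmates 24 and 96 hours after thawing. Measure dead fraction, total cells and a secreted product, because hidden damage surfaces in these.
5. Approve the cooler if viability holds, growth resumes and secretion accumulates.

The supporting evidence is narrow and concerns stem cells, so step 4 is how we learn what trout cells tolerate.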